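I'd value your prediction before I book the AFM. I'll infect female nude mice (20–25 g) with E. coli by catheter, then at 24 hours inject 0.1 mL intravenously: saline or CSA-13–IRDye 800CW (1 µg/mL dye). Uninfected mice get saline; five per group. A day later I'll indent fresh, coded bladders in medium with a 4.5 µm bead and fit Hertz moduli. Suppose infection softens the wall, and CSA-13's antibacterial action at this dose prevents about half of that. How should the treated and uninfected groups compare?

If infection lowers the modulus and treatment prevents half of that fall, the treated bladders keep the other half of the deficit. Only the treated mice get IRDye, though, so could the dye itself shift stiffness? You're injecting 0.1 mL at 1 µg/mL, which is 100 ng, or roughly 0.1 nmol per mouse. That gives a peak of some tens of nanomolar in blood, and would be below micromolar even if it all reached a few hundred microlitres of urine. To alter the mechanics it would have to crosslink matrix or injure cells, and a trace of water-soluble dye whose reactive group was spent in conjugation won't plausibly do either.

That leaves the antibacterial effect you've assumed. For illustration, if infection takes the modulus to 60% of normal, treatment should hold it near 80%. With five mice per group, each counting as one replicate, that smaller gap may not reach significance.

I'd expect the treated bladders to be softer than the uninfected ones, with their mean about midway between the uninfected and infected saline groups.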